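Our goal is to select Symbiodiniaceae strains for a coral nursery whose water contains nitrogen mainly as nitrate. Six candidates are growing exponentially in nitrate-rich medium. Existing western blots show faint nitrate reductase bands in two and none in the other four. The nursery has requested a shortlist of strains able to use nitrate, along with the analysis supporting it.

No candidate will be excluded on the existing blots. Steadily growing cells can use nitrate without showing the enzyme, so that ranking could discard suitable strains.

We will reassess each strain after induction, using at least three cultures. After saving replete samples, we will withhold nitrogen for four days, collect baselines, and distribute each culture into 500 μM nitrate, 500 μM ammonium and nitrogen-free treatments. Harvests will follow three and six hours at about 150 μmol photons per square metre per second. Because this schedule may not suit every strain, pilots will seek a low baseline and a repeatable increase.

The protein endpoint will be the rise over baseline in background-corrected 110 kDa signal divided by cytochrome f. Every blot will carry purified plant enzyme and an induced reference extract. Persistent blanks will prompt checks of induction, extraction and antibody recognition.

Since blots also detect inactive protein, the final shortlist will rest on incorporation of nitrogen-15 from labelled nitrate at nursery concentrations, with inducible protein as supporting evidence.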